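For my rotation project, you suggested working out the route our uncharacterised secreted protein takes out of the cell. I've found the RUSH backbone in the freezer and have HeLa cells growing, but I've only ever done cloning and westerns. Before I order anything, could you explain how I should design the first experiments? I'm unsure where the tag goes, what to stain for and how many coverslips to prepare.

Start with a fixed time course asking whether your protein follows the usual route from ER through Golgi. RUSH holds it in the ER through a streptavidin-binding peptide (SBP) until you add biotin.

1. Check that your protein has a signal peptide using SignalP, and that the backbone carries the streptavidin-KDEL hook. If there is no signal peptide, test ordinary secretion with and without brefeldin A first, since this hook only catches proteins inside the ER.

2. Clone in the order signal peptide, SBP, GFP, mature protein. If there is a predicted N-terminal propeptide, put the tags at the C-terminus so they aren't cleaved off. Borrow a working RUSH reporter as a positive control.

3. Seed HeLa on 12 mm #1.5 coverslips in 24-well plates and transfect at about 60% confluence. Use DMEM, because the biotin in RPMI causes leakage.

4. The next day, add 40 µM biotin for 0, 15, 30, 60 or 120 minutes. Fix in 4% paraformaldehyde for 15 minutes, permeabilise in 0.1% Triton for five and block in BSA.

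5. Stain with mouse anti-GM130 (cis-Golgi) and sheep anti-TGN46 (trans-Golgi network), then donkey 568 and 647 secondaries, for an hour each. GFP needs no staining.

Prepare 16 coverslips: ten for duplicate time points, two for the positive control at 0 and 30 minutes, and one each for no biotin at 120 minutes, untransfected cells, secondaries only and an ER stain (calnexin) at time zero. Expect an ER network initially, Golgi signal at roughly 15 to 30 minutes, then fading as the protein leaves. Try just 0 and 30 minutes first to check retention and release.

Your westerns will confirm secretion. Blot lysates and concentrated serum-free medium for GFP at 0, 1, 2 and 4 hours, including a well with 5 µg/ml brefeldin A, which should block conventional secretion.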